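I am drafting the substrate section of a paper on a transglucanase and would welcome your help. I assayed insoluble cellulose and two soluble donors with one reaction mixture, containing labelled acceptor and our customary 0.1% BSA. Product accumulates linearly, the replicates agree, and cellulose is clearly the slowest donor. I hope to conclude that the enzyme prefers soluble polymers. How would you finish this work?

Your conclusion depends on whether the gap survives much higher BSA. Enzyme can perform poorly on cellulose at 0.1%, probably because it clings to fibres, and still give beautifully linear, reproducible rates.

First, repeat all three donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always applying about 20 µl to 20 mg of cellulose. If material is scarce, begin with 3%, though this suggestion derives from just one enzyme. A gain restricted to cellulose implicates its surface, while a shared gain suggests stabilisation.

Second, find out how much enzyme the fibres hold. At every level, incubate enzyme with cellulose overnight in a humid container, omitting acceptor. Extract with buffer for about six hours and assay on a soluble donor. Recovery is extracted activity divided by that of enzyme processed identically without cellulose. It should increase with BSA if adsorption is responsible.

Finally, publish the ratios at the smallest dose giving almost full cellulose activity, naming that dose. Avoid claiming preference while they still move with BSA. Even stable ratios cannot establish intrinsic specificity.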